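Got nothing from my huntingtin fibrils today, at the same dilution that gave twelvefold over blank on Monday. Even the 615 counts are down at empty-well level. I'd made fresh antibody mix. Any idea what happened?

Most likely the terbium or europium donor was left out of the fresh mix, or was heavily overdiluted. The 615 signal comes from the donor whether or not it binds anything, so bad fibrils wouldn't take it down to empty-well level. Check your dilution arithmetic and which tubes you used, since adding acceptor twice would give exactly this.

The other real possibility is the read itself: a different protocol, the wrong optic module or the wrong wells selected. Also check that the mix actually reached the wells.

To tell them apart, dilute donor straight from the stock to its usual final concentration in Monday's buffer. Read it beside today's mix and buffer alone, using Monday's saved protocol. This needs no incubation. If only the new dilution is bright, remake the mix. If both are bright, look at today's settings or dispensing. If both are dark, read Monday's plate if you still have it, or any known good donor. Counts there point to your donor stock, so open another aliquot, while no counts point to the reader.

If the donor was simply missing, you can probably rescue today's plate by adding it in 1 to 2 µl to every well, blanks included, and incubating as usual. In future, read 615 on one well of each fresh mix before committing samples.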